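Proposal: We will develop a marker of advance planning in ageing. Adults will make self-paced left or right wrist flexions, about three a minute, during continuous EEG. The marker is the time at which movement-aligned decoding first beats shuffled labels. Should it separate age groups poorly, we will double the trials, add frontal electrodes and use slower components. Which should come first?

Review: One fallback alters a property that can move the marker independently of planning, and groups differing in such a property acquire spurious deficits or talents. Mice that learn eyeblinks weakly can appear to mistime them, because random lid movements form more of their counted responses.

Here, whichever age group has more persistent EEG could seem to plan further ahead. Modelling shows that movement alignment can give long accuracy ramps without forecasting, with onsets that track relaxation time. More trials would not cure this, and shuffling cannot detect it.

I would first redefine the marker as held-out prediction from past-only windows sampled regularly throughout the waits. Also estimate each group's relaxation time, and test any aligned curve against simulations with those dynamics and randomly gated movements.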